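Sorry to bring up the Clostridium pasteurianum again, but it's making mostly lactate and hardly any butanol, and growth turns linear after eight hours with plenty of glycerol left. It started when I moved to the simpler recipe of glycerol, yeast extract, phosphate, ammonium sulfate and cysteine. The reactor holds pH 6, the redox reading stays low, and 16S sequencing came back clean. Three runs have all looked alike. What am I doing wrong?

It's most likely short of iron, since the simpler recipe has no added source. Iron limitation restricts ferredoxin and the iron enzymes needed to make butanol, diverting pyruvate to lactate and slowing growth.

- Add 20 to 50 mg/L ferrous sulfate heptahydrate after autoclaving, from a fresh, slightly acidified, filter-sterilised stock.
- Restore magnesium sulfate heptahydrate at 0.2 g/L too, as it could run out next.

To confirm, split a slowed culture into buffered anaerobic bottles with no addition, iron alone, or iron plus magnesium, trace elements and biotin. Faster growth and less new lactate by the next day show which you need. Any darkening from iron sulfide inflates OD, so follow glycerol as well. If neither helps, return to the old recipe and drop one ingredient at a time.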